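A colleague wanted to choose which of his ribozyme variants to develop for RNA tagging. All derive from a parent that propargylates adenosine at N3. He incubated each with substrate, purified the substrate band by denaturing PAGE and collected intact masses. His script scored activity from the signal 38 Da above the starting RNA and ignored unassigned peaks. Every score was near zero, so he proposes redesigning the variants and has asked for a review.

Rescore the existing spectra at +28.03 Da before redesigning anything. The script looks for a form that gel purification essentially removes. N3-propargyladenosine takes up water to give a ring-opened formamide (+56.03), then deformylates to an aminoimidazole (+28.03), so even an excellent variant would score zero. Rank the variants by their combined +28, +38 and +56 signals as a share of total substrate and product. For the leader, check that fresh crude product reads +38 and drops by 10 Da after the gel. Confirm by biotin azide click and gel shift, since this product remains suitable for tagging.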